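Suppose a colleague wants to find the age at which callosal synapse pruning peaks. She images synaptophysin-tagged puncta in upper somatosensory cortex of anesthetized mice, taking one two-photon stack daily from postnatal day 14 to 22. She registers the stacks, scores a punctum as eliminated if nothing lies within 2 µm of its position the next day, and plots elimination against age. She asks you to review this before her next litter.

Her curve may mix elimination with movement. In these axons, roughly one in six small puncta and one in ten large ones move within five minutes, and some split or merge. A survivor that leaves her 2 µm radius scores as a loss plus a gain, even if she keeps only large puncta. The size of the daily error is unknown, but movers travel less by three weeks, so it could distort the age trend itself.

With the next litter, she should record 30-minute movies on days 14 and 22, taking stacks with 1 µm z-steps every 30 seconds, and apply her rule to the first and last stacks. If neighbors shift together or flicker, registration or detection needs fixing first. She can keep daily matching only if false turnover is negligible and stays so over several hours.

Otherwise, she should calculate D = count/volume with fixed settings, dropping sessions with bone regrowth or changed mean punctum intensity. She should average in three-day bins and plot 100 × (D₂ − D₁)/D₁ for each field. Since formation can offset elimination, she should report the steepest fall, if any, as the period of greatest net punctum loss.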